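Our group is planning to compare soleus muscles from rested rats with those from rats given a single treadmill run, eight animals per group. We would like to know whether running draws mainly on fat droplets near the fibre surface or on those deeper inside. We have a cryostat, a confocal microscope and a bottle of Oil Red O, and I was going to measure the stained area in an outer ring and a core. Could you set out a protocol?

Make BODIPY 493/503 your main stain. In vastus lateralis from lean, sedentary young men, Oil Red O puts nearly half its signal near the membrane, against just over a quarter for BODIPY. It may also show only peripheral loss after exercise where BODIPY shows central loss too. The reason is unsettled, but BODIPY detects about twice as many droplets and measures content more repeatably. Rat soleus may behave differently, so include a check.

1. Cut 5 µm cryosections, placing a rested and an exercised muscle on each slide. Keep adjacent sections for Oil Red O and for repeat measurements.
2. Fix for 1 hour in 3.7% formaldehyde, then permeabilise for 5 minutes in 0.5% Triton X-100.
3. Label laminin and fibre type, and apply BODIPY for 20 minutes in darkness.
4. Excite at 488 nm and collect at 570–650 nm, above the green peak, where the signal is mostly triglyceride. Image within a day, as counts can drop in stored, repeatedly imaged sections.
5. Begin with at least 13 fibres per type per muscle. Divide each into a 5 µm outer band and a core. If you mean the subsarcolemmal pool specifically, see whether a 2 µm band changes the answer.
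6. Hold thresholds uniform and calculate content as 100 × stained area / region area. Record droplet density and size too.
7. Test the region-by-group interaction, with the rat as the experimental unit. A significant fall in the ring alone does not show that it differs from the core.
8. Measure the same fibres across serial sections, and compare your effect with their coefficient of variation, 100 × SD / mean.
9. Analyse the adjacent Oil Red O sections identically to see whether the dyes diverge in rats.

Report preferential surface use only if the BODIPY interaction supports it, and do not claim it from Oil Red O alone.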